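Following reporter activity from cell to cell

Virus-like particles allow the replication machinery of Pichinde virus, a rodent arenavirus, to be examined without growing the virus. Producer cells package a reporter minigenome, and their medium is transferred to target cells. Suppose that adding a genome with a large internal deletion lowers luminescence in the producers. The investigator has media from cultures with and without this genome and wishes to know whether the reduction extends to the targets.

Targets are customarily given nucleoprotein and polymerase plasmids to brighten them, but this can conceal inhibition, probably by relieving competition for those proteins. Use untransfected targets as the primary readout, provided their control signal clearly exceeds a no-polymerase producer control and falls with dilution. Apply each medium to supplemented targets as well. Within each set, divide the signal with the deleted genome by the signal without it. Masking gives a ratio below one only in untransfected cells. Evidence for it is confined to Tacaribe virus, so other systems need this comparison.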